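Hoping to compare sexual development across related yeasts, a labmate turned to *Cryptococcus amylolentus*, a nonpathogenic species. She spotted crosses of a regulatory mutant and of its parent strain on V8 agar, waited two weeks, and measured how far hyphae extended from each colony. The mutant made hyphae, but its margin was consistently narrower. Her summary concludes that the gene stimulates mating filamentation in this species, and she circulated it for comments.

A margin like this is what remains after crowded cells have started, sustained and perhaps stopped filamenting. A weak response can leave a narrow margin, but so might one that starts early and soon ends. In *C. neoformans*, loss of a repressor can bring filaments by about 8 hours and still give a meager fringe later. Her single endpoint cannot separate these possibilities.

Whether her species behaves this way is unknown. Even in *C. neoformans*, support comes mainly from images of one regulator, and laboratories do not all agree. She can check directly:

1. Cover slides with a thin film of V8 agar. Prepare equal mixtures of the partners, with cell numbers matched between crosses.
2. Test a dilution series for a density that leaves gaps between interior cells yet lets wild type filament.
3. Run each suspension down a tilted slide. Include single-parent slides to detect unpartnered filamentation, and repeat her usual spots.
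4. Keep everything moist and under common lighting. Use 26°C if it suits her strains.
5. Find when wild type first makes hyphae, and put the first comparison just before that. This is the decisive choice. The *neoformans* schedule of 8–9, 18 and 44 hours may need considerable stretching.
6. At that time and two later ones, photograph equally dense interior fields at 100–200×. Express counts as filaments per microcolony, with separate notes on edges.

A mutant that begins sooner and has more interior hyphae has probably lost a repressor, and her conclusion would flip. One that begins later and has fewer supports her summary. Either reading should be backed by an opposite effect of overexpression and by pheromone transcripts sampled from mixing through onset. The date when basidia appear is no substitute.

Until then, the summary should describe the narrow margin and leave the gene's role open.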